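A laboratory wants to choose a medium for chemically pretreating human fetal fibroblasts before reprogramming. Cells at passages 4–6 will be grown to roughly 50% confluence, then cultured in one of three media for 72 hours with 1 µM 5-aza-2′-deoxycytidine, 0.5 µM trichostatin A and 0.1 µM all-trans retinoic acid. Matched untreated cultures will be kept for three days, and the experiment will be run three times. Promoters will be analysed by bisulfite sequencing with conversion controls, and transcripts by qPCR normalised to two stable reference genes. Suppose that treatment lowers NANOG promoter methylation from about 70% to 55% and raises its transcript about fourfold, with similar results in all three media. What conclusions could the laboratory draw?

Let's follow the DNA first. Azadeoxycytidine enters replicating DNA and traps DNMT1, so later copies lose methylation. Trichostatin A slows division and the nucleoside decays in medium, making a modest fall reasonable. Arrested cells retain their methylation, which would limit the effect.

At harvest we leave dead cells behind, and these doses probably kill some. Could selection explain everything? Even if 70% of cells were fully methylated and the rest unmethylated, we would need to lose roughly half the methylated cells while sparing all the others. Such selectivity is unlikely, especially as the drug preferentially harms the cells incorporating it. The surviving DNA then undergoes bisulfite conversion, where our controls cover the main technical error.

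Next we follow the RNA. Stable references correct for reduced cell numbers, but NANOG primers can also amplify processed pseudogenes from RNA or residual DNA. Near the low fibroblast baseline that could matter, so we should confirm primer specificity and clean no-RT controls. The separate promoter result does, however, support a real response. Four times a tiny amount may still be far below stem cell levels.

We can conclude that the combined treatment partially demethylates the NANOG promoter, by about 15 percentage points, and modestly raises its transcript, with no medium showing an advantage on these measures. That does not establish pluripotency, improved reprogramming or which drug is responsible. The laboratory can reasonably choose on viable cell yield, cost and compatibility with the next step, then test whether pretreatment improves reprogramming.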